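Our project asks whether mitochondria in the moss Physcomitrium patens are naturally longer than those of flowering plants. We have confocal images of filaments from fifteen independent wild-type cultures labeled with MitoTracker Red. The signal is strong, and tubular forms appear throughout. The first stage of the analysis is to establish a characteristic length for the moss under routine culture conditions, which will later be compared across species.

Establish the moss baseline in unstained cultures stably expressing a matrix-targeted green fluorescent protein. MitoTracker Red can exaggerate mitochondrial elongation in Arabidopsis, and a similar effect here could pass for a species difference. Support for this concern is narrow and does not establish what happens in moss. Strong signal across fifteen cultures cannot resolve it, as they all received the same label.

The existing images will be admitted only after the following check. Reporter cultures will be assigned to dye or vehicle, with equal incubation, washing and mounting times. Filament cell type and prior illumination will be held constant. One segmentation routine will measure green fluorescence in both arms, yielding a median per culture. From the arm means, we will calculate 100 × (dye / vehicle − 1) and its confidence interval across cultures.

That interval must exclude any percentage change large enough to alter the species comparison. Otherwise, the original data will be labeled as stained lengths that may be overestimates, and gentler staining will be tested before further use. A claim of naturally long mitochondria will also require confirmation with an outer membrane reporter.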